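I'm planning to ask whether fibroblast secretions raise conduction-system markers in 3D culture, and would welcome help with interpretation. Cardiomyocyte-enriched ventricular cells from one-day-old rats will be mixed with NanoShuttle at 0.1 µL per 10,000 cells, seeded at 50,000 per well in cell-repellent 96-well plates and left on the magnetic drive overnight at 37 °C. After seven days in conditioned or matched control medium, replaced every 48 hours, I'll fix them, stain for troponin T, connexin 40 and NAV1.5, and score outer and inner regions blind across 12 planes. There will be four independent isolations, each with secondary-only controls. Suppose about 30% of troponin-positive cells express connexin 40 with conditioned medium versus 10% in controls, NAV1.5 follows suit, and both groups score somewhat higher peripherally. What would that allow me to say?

Let's size the spheroid first. At roughly 2 pL per cell, 50,000 cells give us 0.1 µL, a ball of radius about 300 µm. Oxygen can support a radius of very roughly 200–300 µm, so some central hypoxia is plausible. Glucose looks safer: 100 µL of medium holds at least 0.5 µmol, against perhaps 0.25 µmol used between feeds.

Could a sick core turn 10% into 30%? We would need two-thirds of the scored control myocytes silenced while treated ones escaped. Yet a core reaching half the radius holds only an eighth of the volume, both groups start equally sized, and both show only a modest gradient. Poor antibody penetration could also brighten the rim, but should affect both similarly. Comparing outer with outer and inner with inner addresses both concerns.

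So we can say that fibroblast-conditioned medium roughly triples the fraction of cardiomyocytes expressing connexin 40, with NAV1.5 rising alongside, consistent with a conduction-like phenotype promoted by secreted factors. The peripheral excess could reflect access to factors, oxygen or antibodies and doesn't undermine that comparison. Claiming functional conduction cells would take electrophysiology.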